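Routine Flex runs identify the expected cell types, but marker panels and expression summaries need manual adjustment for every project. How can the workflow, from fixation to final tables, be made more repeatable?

I'd start by replacing manual cluster labeling with a fixed reference for each tissue and one scripted, versioned analysis. Since the expected cell types already appear, most of the adjustment probably comes from clusters and scaling changing between projects.

Build the reference from your best annotated Flex runs and transfer labels with SingleR or Seurat, leaving uncertain cells unassigned. Public CellTypist or Azimuth references are good alternatives for unfamiliar tissues, but need checking because they mostly come from other chemistries. Keep one marker file per tissue, with five to ten positive markers and a few negative ones per type. Check it against the probe set, since ribosomal protein and many HLA genes are absent from the standard human panel. One or two probes often supply most of a gene's counts, so check in raw_probe_bc_matrix.h5 that each key marker's strongest probe labels the expected cells, and replace markers that stay faint.

For tables, sum raw counts by sample and cell type, and always report cell number, percentage detected and counts per million. Flag groups below about 20 cells, and use edgeR or DESeq2 for comparisons. Avoid reporting scaled or integrated values, which shift with the other samples included. Default gene sums are usually adequate for comparing a gene across samples, but uneven probe efficiency makes them unreliable for ranking different genes.

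At the bench, standardize time to fixation, cell input, storage and hybridization time. Choose one fixation condition from your kit's guide, such as 16 to 24 hours at 4°C, and keep to it. Spread treatments across pools and hold depth steady, at perhaps 15,000 to 20,000 read pairs per cell. Including an aliquot from one large fixed batch, stored at -80°C, helps separate run effects from biology.

Run everything through Snakemake or Nextflow with pinned Cell Ranger, probe set and package versions, keeping project choices in one configuration file. Use a consistent QC rule, such as three median absolute deviations per sample, and check that it spares low-RNA cells.

Before adopting this, rerun three finished projects and log every manual correction. Recurring corrections belong in the defaults, while drift in the control aliquot points to processing. Keep one manual review of the marker plot and unassigned cells, where new biology will show up.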